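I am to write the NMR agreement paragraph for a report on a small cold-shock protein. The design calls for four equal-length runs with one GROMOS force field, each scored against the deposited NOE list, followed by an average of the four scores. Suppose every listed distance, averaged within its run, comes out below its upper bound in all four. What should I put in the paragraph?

A hasty average of per-run scores can exaggerate disagreement with NMR. That happens when runs visit different conformations and a contact is too long in some but short in others, because NOEs weight the whole ensemble toward short distances.

In my supposed case, no run exceeds any bound. The pooled distance, R = ⟨r^−3⟩^(−1/3), must lie between the smallest and largest per-run values, so it passes too. There is nothing to exaggerate. I'll keep the usual scoring and write that all four runs satisfy the deposited upper bounds for this protein.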